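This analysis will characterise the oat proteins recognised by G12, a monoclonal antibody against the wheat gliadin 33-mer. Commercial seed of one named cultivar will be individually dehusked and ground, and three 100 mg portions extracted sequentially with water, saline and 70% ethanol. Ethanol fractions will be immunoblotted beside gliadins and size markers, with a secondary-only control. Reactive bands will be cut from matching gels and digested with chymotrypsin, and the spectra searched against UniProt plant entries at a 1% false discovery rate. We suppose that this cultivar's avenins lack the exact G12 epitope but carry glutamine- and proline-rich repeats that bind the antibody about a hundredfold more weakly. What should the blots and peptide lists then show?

Avenins are alcohol-soluble prolamins, so they should be enriched in the ethanol fraction after water and saline remove more soluble proteins. At roughly 1% of flour mass, they would amount to about a milligram per portion. That is ample for loading micrograms per lane, which, even with hundredfold weaker binding, should behave roughly like tens of nanograms of gliadin and be detectable.

Stray wheat, barley or rye deserves consideration, since gluten at around 1% of the avenin mass could rival the oat signal. One foreign kernel in a small batch would suffice. However, dehusking seeds individually means that each is handled and recognisable as oat, and it removes most surface dust with the husk. With a clean grinder, residual gluten is unlikely to dominate. The plant-wide search would also allow diagnostic gliadin, hordein or secalin peptides to reveal it.

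A smaller limitation is that an excised band can contain several related proteins, so identification does not prove which one bound the antibody. Chymotrypsin suits these lysine- and arginine-poor sequences, and shared peptides should blur individual variants without obscuring the family.

The blots should therefore show a few avenin bands at roughly 20 to 35 kDa, consistent across portions and much fainter per microgram than the gliadins, mostly at about 30 to 55 kDa. Longer exposure may be needed, and the secondary-only control should be blank. Peptide lists should be dominated by avenins with glutamine- and proline-rich repeats, lacking the exact QPQLPY epitope. This would support weak cross-reactivity, with those repeats as candidate binding sites.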